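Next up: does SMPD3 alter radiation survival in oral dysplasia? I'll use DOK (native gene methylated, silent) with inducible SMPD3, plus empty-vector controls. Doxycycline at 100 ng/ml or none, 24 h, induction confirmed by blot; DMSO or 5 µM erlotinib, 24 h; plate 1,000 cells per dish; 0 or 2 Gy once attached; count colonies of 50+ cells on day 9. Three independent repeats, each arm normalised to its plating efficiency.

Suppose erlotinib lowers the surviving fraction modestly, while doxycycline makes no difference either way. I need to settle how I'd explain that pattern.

I first wonder whether irradiation could wake the controls' own SMPD3 and erase the contrast. That would require a methylated, silent promoter to supply substantial enzyme within the hours when damage is being repaired. A single 2 Gy dose is very unlikely to do that, so I wouldn't use it to explain a null result.

What else do my additions do? Doxycycline can inhibit mitochondrial translation, but generally at roughly tenfold higher concentrations or more, and the empty vector covers it. DMSO scavenges radicals, but a usual vehicle dose is small, matched and removed at plating.

Trypsin and replating disturb surface receptors and adhesion across all arms, but also wash away the drugs. Induced protein would have to be largely gone by irradiation to make the test empty. Keeping doxycycline in the medium through erlotinib treatment and replating takes care of that. Erlotinib remains a pretreatment, and normalising each arm to its own plating efficiency accounts for its effects on attachment and baseline colony formation.

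I'd therefore take the pattern at face value: erlotinib pretreatment modestly sensitises DOK cells to 2 Gy, while induced SMPD3 has no detectable effect on clonogenic survival or on that sensitisation. Reduced EGFR survival signalling, altered repair or a cell-cycle shift could explain the erlotinib effect, though colony counts won't distinguish them. For SMPD3, my simplest explanation is that its abundance doesn't limit radiation killing in these cells at this dose.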